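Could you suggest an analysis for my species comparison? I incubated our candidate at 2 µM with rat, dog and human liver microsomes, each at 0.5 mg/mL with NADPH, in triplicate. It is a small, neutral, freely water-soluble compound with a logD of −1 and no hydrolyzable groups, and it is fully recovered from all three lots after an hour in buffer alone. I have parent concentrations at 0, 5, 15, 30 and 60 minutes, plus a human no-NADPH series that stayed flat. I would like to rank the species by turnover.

You can use ordinary parent depletion with the control you have. Sharing a control becomes unsafe when a hydrophobic drug is lost without metabolism to different degrees in different preparations. That difference can be large enough to pass for all of the turnover. Your compound is hydrophilic, and you already know that all three lots return it completely without cofactor, so that concern does not apply.

1. At each time, calculate percent NADPH-dependent depletion as 100 × (parent in the control − parent with NADPH) / starting parent.
2. For each species, plot the natural logarithm of percent remaining against time. Fit the initial straight portion, leaving out any late flattening. The negative of the slope is the rate constant, k.
3. Calculate half-life as 0.693 / k. With k in reciprocal minutes, dividing it by 0.5 mg/mL gives apparent intrinsic clearance in mL/min/mg.
4. Rank the species by that clearance and show the variation among triplicates. Label any decline within the scatter as unresolved.

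No further incubations are needed for this analysis.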